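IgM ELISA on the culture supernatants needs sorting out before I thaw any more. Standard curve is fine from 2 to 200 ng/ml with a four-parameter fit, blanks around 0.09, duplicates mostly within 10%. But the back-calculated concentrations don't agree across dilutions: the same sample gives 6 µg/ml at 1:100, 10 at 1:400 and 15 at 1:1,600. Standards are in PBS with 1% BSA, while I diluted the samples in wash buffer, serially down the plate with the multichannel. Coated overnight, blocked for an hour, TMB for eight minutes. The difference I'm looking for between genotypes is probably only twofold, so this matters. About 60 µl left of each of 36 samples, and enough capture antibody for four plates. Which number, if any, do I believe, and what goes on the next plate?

Don't trust any of them yet. Your wells read 60, 25 and 9.4 ng/ml, all comfortably on the curve, but each fourfold dilution only lowers the result about 2.5-fold. There are three likely reasons:

1. Carryover during serial dilution is my first suspect, particularly if you kept the same tips or diluted in the coated plate. The error compounds at each step, as yours does. Dilute in a separate low-binding plate, mixing well and changing tips every time.
2. The diluents don't match. IgM can stick to plastic without carrier protein, and BSA and Tween can change both binding and background. Use PBS with 1% BSA and 0.05% Tween 20 for standards, samples and blanks.
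3. Something in the medium suppresses the signal and dilutes out. This is less likely beyond 1:100, but would make 15 µg/ml the closest value, and possibly still too low.

Spend one plate on this, using two already thawed samples, ideally one per genotype. Run these in duplicate:

1. Run standard curves in the new diluent, in wash buffer, and in the new diluent with 1% culture medium. A shift identifies a buffer or medium effect.
2. Titrate both samples twofold from 1:100 to 1:3,200 in the new diluent with fresh tips.
3. Repeat your original three dilutions the old way. If only these drift, you have your fix.
4. Spike 20 ng/ml of standard into each sample at 1:400, looking for 80 to 120% recovery.

Accept dilutions that agree within about 20%, then run all 36 samples at two of them in duplicate. That just fits on two plates with standards, leaving one spare. Balance the genotypes across plates.

If the drift persists, your standard may bind differently from your IgM. Use pooled supernatant as the curve and report relative units, which will still reveal a twofold difference.

When you thaw, put 10 µl into 190 µl of diluent and aliquot it, since IgM dislikes repeated freezing.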